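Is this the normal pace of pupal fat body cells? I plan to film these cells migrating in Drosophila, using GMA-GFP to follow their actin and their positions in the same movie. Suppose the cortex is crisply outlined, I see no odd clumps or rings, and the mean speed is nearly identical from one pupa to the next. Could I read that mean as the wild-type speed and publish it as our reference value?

**Best answer:** No. It would be the speed of cells expressing GMA-GFP. That reporter can change how fast pupal fat body cells move while labelling their actin well, and it can do so without producing rings. Nobody knows why, and the fly line itself could be responsible. Agreement between pupae won't reveal the bias, because they all carry the same reporter.

For a reference speed alone, drop the actin label and track NLS-mCherry nuclei. If you also need live actin, switch to UAS-LifeAct-GFP under Lsp2-Gal4 at 25°C. It can label these cells with no detectable change in speed, though a small change remains possible.

Unless your particular LifeAct line has been checked in these cells, track nuclei in siblings with and without it, using the same body region and frame interval. Calculate one mean per pupa, then a confidence interval for the difference between groups. Accept the line if that interval rules out any bias you would care about. Take your reference value from that validated line or from the reporter-free pupae.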